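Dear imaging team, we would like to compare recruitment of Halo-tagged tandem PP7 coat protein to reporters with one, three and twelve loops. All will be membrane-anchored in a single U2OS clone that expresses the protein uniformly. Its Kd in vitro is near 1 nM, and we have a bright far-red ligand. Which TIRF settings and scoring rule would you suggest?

Unequal protein expression often spoils such comparisons, but your uniform clone should prevent that.

The open question is how long the signal lasts, since a transient state can be gone before it is inspected. When dynamin is blocked in fly larvae, gut fat builds up within hours, yet a next-day dissection misses it. Your equivalent is a protein that arrives and leaves between frames. Slow imaging would especially shortchange the one-loop reporter, whereas overlapping visits can keep twelve loops lit.

Despite that Kd, visits to one loop average about 3.6 s and recur. Use about 100 nM ligand, exposing protein for 500 ms and RNA for 300 ms, every 2 s for five minutes. Score an mRNA positive after one colocalisation of at least 8 s, and expect roughly 50%, 80% and 95%. For dwell times, book a separate one-loop session with sparse labelling, sub-second frames and no 8 s filter.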